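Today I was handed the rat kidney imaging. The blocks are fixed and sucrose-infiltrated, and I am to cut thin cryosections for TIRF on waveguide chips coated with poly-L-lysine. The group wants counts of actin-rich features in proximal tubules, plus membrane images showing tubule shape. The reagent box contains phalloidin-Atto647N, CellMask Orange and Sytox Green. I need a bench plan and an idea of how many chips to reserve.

I need two chips per block. Staining everything together would be cheaper, but phalloidin combined with CellMask leaves dense bright deposits on the waveguide. The evanescent field extends only about 150 nm and peaks at the surface, so I could easily count those deposits as actin features. It is tempting to blame sticky Atto647N, yet Atto565 phalloidin does the same thing, and phalloidin without membrane dye does not. Keeping the stains apart is what matters most.

1. I will collect consecutive sections on different chips and keep their liquids separate throughout.
2. I will wash in PBS at 37 °C, three times for 10 minutes, because leftover sucrose-methylcellulose masks binding sites. If labeling varies, I will adjust this first. Some preparations manage with 20 minutes at 0 °C.
3. One chip gets phalloidin at about 1:100 in PBS, and its partner gets CellMask at 1:2,000 in PBS. Each needs 15 minutes at room temperature, followed by two 5-minute washes.
4. Both get Sytox Green at 1:500 for 10 minutes, giving me nuclear landmarks. Then I will wash twice and mount.
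5. Since CellMask coats the chip even on its own, I will send light through the membrane chip's waveguide until the background beside the tissue plateaus, and only then record. The tissue signal should generally hold for over five minutes. DiI and DiO also bind chips, so substituting them gains nothing.
6. Before counting, I will look for actin along the brush borders and no spots on the bare waveguide.

This lets me compare tubule structure, though I cannot claim fine colocalization.

The evidence is thin and the mechanism unknown, and I cannot rely on blocking or reversing the staining order. To verify the effect here, I can image an extra co-stained section against phalloidin alone with identical settings. A blank chip given both dyes would not separate a pairing effect from one dye sticking. If phalloidin alone gives spots, I must seek another cause.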